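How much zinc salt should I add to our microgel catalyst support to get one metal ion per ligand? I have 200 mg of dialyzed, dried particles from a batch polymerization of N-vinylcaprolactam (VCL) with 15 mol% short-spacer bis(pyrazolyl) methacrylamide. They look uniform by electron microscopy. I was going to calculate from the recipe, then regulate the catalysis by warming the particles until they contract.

Particles like yours form as growing chains precipitate from water, and dialysis then removes unreacted monomer. Their composition need not match the recipe. Your fast, hydrophobic comonomer can leave VCL out altogether, giving uniform spheres with no responsive shell. You could underdose zinc severalfold and also lack a thermal switch.

Take a proton NMR spectrum of a weighed portion, m grams, in deuterated chloroform containing a known amount of benzyl benzoate. Using an unobstructed pyrazole signal above 6 ppm, calculate ligand moles as n = n_standard × (I/H)/(I_standard/H_standard), with integrals I and proton counts H. Your nominal zinc dose is n/m moles per gram of support.

Before dosing, estimate VCL moles as (m − nM)/139.2, where M is the comonomer molar mass and crosslinker is neglected. Compare hydrodynamic sizes at 20 and 50 °C too. If VCL and contraction are both absent, rebuild the support with a long-spacer pyrazole methacrylate. Introducing your present monomer about three minutes after initiation is a partial remedy. Either product needs its own ligand assay.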